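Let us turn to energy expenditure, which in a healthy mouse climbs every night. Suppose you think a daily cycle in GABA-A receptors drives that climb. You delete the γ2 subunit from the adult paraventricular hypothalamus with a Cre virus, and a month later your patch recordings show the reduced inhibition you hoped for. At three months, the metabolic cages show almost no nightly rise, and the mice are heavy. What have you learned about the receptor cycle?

You cannot tell yet, because those neurons may be dead. Cells that look nicely disinhibited at one month can degenerate during the next two, and destroying this nucleus gives you the same heavy, arrhythmic mouse. Your electrode only finds survivors. So reserve animals at four, eight and twelve weeks for cleaved caspase-3 staining and reporter-independent neuron counts. To ask about the cycle, have Cre replace γ2 with a constantly expressed copy in adults, since development can compensate. Verify that inhibition persists without cycling and that the neurons last through your final measurement.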